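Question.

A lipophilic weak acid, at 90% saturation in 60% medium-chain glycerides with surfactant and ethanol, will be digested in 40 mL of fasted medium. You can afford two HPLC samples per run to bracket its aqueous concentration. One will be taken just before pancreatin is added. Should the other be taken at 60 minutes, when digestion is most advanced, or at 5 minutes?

Model answer. The later choice assumes that an effect grows as long as its process runs. Where something counteracts the effect, delay makes it look smaller. After deletion of a gene that mouse sperm precursors need, for example, the affected cells die, and late samples mostly show cells that escaped.

In the digest, the evidence disappears because drug re-enters the aqueous phase, so the 60-minute sample would give too narrow a range.

Choose 5 minutes. Such a formulation can be highest while dispersed as fine droplets and lowest early in digestion, when drug passes temporarily into dense oil and precipitate. Inhibit lipase on collection, spin both samples identically, and confirm that the second is well below the first.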